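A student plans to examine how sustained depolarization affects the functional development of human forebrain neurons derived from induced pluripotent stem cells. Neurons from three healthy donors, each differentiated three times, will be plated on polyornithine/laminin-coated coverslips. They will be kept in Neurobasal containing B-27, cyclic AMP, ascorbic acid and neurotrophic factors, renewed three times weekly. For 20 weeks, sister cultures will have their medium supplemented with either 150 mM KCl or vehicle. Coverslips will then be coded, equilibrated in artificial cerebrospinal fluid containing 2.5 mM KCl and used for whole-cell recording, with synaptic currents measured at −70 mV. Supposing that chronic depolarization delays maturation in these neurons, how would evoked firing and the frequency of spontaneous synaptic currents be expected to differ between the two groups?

It helps to look first at what the KCl does besides supplying potassium. Adding 150 mM contributes roughly 280 mOsm/kg to a medium that starts at roughly 220 to 250, more than doubling its osmolality. The vehicle does nothing comparable. Neurons can adapt to a few tens of extra milliosmoles, but this would shrink them abruptly and severely.

Nor is the depolarization mild. External potassium would roughly equal internal potassium, holding the membrane near 0 mV. Calcium would enter, glutamate uptake would fail, and chloride would accumulate in the cells. The coating, B-27 antioxidants and neurotrophic factors cannot offset that, and each feed renews the insult. Any survivors would then face a large osmotic drop on transfer to artificial cerebrospinal fluid, causing them to swell just before patching.

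I would therefore expect the treated neurons to die or detach, probably mostly within days, leaving little or nothing to record at 20 weeks while the controls mature. Delayed maturation would in principle give fewer, smaller and broader evoked spikes, less repetitive firing and less frequent synaptic currents. This design cannot show that, because such features in rare survivors could equally reflect injury or selection.

Have the student check whether 150 mM is a slip, then pilot about 10 mM added KCl, which should depolarize by roughly 10 to 25 mV. Use equimolar added NaCl as the osmotic control, and confirm survival and sustained depolarization over a couple of weeks before committing to all 20.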